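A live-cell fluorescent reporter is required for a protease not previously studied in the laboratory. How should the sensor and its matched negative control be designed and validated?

I would start with a genetically encoded FRET sensor, with mTurquoise2 and mVenus joined by a cleavable linker, because the ratio largely corrects for expression level and responds promptly to cutting. FlipGFP is a good alternative when a large endpoint signal matters more than timing, while a translocation reporter suits a membrane-bound protease.

Take eight to twelve residues spanning the cut in a known substrate and add short flexible spacers. If no substrate is known, consult MEROPS for related enzymes or profile the protease against a peptide library. Build three or four candidates and target them to the compartment, and side of the membrane, where the enzyme works. Acidic compartments need acid-tolerant fluorophores, since Venus is quenched there.

The negative control should be identical apart from substitutions that prevent cleavage. Change P1 and another major recognition residue, or put proline at P1′. Check that no alternative site has been created by sliding your enzyme's recognition pattern one or two residues each way along the mutant sequence, since an alanine placed at P1 may serve as a new P1′ if the upstream residues also fit. Include donor-only and acceptor-only cells for bleed-through correction, and separately expressed fluorophores to approximate complete cleavage.

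Validate first by coexpressing each sensor and control with active or catalytically dead protease. Only the cleavable sensor with active enzyme should show an additional ratio change, accompanied by the expected fragments on a blot. Digestion with purified enzyme establishes that cleavage is direct, and intact mass confirms the bond. Then test endogenous activity using knockout and rescue, plus a selective inhibitor if one exists. Cleavage that persists in the knockout means another enzyme is contributing, so try another linker.

For imaging, use low, matched expression, record ten minutes of baseline, and compare single-cell ratios across at least three independent experiments. Include a death marker, since dying cells activate other proteases. Cleavage is irreversible, so the rate of ratio change reflects current activity better than the plateau does.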